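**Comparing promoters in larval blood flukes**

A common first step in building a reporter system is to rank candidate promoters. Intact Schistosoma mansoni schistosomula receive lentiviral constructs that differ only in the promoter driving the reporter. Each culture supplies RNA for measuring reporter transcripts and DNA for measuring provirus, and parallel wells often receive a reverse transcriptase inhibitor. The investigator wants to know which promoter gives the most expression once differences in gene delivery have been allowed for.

A silent construct says little about its promoter until transduction is established. Do not establish it by subtracting the inhibitor well as background. In these larvae, treated and untreated provirus signals can be about equal despite integration, even with nevirapine, which needs no metabolic activation. Subtraction then leaves a denominator near zero and a meaningless ranking. Evidence for this behavior is narrow, so retain inhibitor wells only as an exploratory check.

Give each DNase-treated construct a dose-matched control heated to 65°C for two hours. Its vector cDNA should approach background at 24–48 hours. Next, preamplify between vector and host retrotransposons with two independent anchor sets and run vector-specific qPCR. Relative provirus equals preamplified copies divided by copies in equally diluted, unamplified DNA. Active vector should clearly exceed heated vector.

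Confirm integration by sequencing junctions in which the terminal CA of the long terminal repeat directly adjoins host DNA. Expect only a small minority of candidate junctions to qualify. Compare expression among constructs that pass both checks, treating relative provirus as a rough index of delivery, since it does not count intact copies.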